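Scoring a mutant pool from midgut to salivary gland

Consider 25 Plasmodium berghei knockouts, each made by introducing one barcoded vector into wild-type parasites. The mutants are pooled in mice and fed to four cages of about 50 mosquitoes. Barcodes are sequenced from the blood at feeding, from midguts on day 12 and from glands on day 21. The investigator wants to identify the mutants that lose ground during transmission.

A shared genetic background needs testing when mutants are built in a female-only line, because the sterility mutation may also act after fertilization. In crosses to Δnek4, for instance, the Δmap2 barcode can fall below its expected half of the reads in mosquitoes, which makes Δhap2 preferable. These knockouts, however, were made in wild-type parasites. There is no sterility background to test and no 50% benchmark, so ordinary scoring applies.

Divide each mutant's reads by all barcode reads in its sample. Divide its midgut and gland frequencies by its frequency in the blood fed to that cage, take log2 of each ratio, and look for consistent depletion across cages. Be wary of mutants starting below about 1%, which are vulnerable to chance at the midgut bottleneck. Check that known transmission mutants decline, and confirm candidates with clones.

The usual limits remain. Different mutants can mate and supply each other's missing alleles, so a stable frequency does not prove a gene dispensable. A mutant that replicates DNA but forms no sporozoites will show its defect only in glands.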